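Can supplying more conceal the very activity being sought? Membranes from oilseeds build one lipid from another when it is offered sparingly. Given a great surplus, they reportedly degrade most of what they use, for reasons still unknown, and the building reaction is obscured.

A peptide coating that organizes new tooth enamel can be similarly masked. In an overly rich calcium phosphate solution, coated and bare teeth alike gather disordered mineral, probably because it precipitates unaided. In both, overdoing the input produces a false negative.

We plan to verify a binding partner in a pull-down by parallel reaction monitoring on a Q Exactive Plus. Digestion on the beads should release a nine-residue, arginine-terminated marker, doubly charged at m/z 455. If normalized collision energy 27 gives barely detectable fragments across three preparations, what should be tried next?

Here too, absence would be inferred at a single level of drive, although output can fall on either side of an optimum. Energy takes the place of concentration, and an excess probably shatters the diagnostic fragments. A real partner could be dismissed.

Before scaling up the pull-down, tune with a synthetic marker. On this instrument, short, doubly charged, arginine-terminated peptides near m/z 400-460 usually fragment most usefully at a direct energy of 10-12, against about 22 converted from the default here. Work upward from the minimum, 10, in increments of 2 until signal clearly decreases. The first point may well be the highest. Check that the chosen fragments are free of interference in the bead digest, and rerun at their best setting.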